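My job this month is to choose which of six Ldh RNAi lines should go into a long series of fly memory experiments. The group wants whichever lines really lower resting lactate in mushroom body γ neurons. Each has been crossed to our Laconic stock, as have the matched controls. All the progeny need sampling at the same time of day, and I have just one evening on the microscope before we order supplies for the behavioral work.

Imaging them all live would spread sampling over hours, and I can avoid that because resting Laconic differences survive brief cold fixation. I will dissect promptly in PBS, give every brain 35 minutes in ice-cold 4% paraformaldehyde, and image that evening. Lines with higher γ lobe YFP/CFP than their controls go forward, since a higher ratio means less lactate. The supporting evidence is limited, so I will process brains bathed in 40 mM lactate or PBS alongside them. Unless lactate lowers the ratio, I cannot reject a line for showing nothing.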